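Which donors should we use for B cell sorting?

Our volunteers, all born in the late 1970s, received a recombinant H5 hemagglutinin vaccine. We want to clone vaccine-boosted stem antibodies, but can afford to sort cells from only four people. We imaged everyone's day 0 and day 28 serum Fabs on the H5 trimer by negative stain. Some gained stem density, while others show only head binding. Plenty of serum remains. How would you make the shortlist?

Best answer: The natural first move is to take the four with the largest stem gains on H5, but that could discard donors you want. Your volunteers have decades of exposure to H1, whose stem is related. H5 can stimulate those memory cells through avidity, while the resulting Fabs bind it too weakly to appear on your grids. Adding more Fab will not stop dissociation during purification.

Before choosing, obtain H1 trimers from about 1983 and 1999. Complex each separately with day 0 and day 28 Fab, keeping the delay between column and stain short and equal. You need day 0 on each H1, because stem antibodies may have been there all along.

Compare dates within each trimer, and shortlist anyone whose stem occupancy rose on any of the three. Occupancy is not a titer, so use stem competition assays on paired sera to settle the final four.

Direct evidence for these hidden responses is slim. Once you have clones, measure their Fab kinetics on H1 and H5. Weaker but real H5 binding supports recall.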